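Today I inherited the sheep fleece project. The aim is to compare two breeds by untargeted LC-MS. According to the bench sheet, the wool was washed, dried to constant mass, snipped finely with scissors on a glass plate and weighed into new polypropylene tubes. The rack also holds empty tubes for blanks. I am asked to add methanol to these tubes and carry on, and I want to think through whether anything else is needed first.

Dry fibers, plastic tubes and methanol make me ask what has happened to the tube walls. If steel beads had pulverized the wool in these tubes, the walls would be scratched, and methanol would pull out contaminants that could dampen my analyte signals. I would then shift the dry material to fresh tubes and reweigh it before any solvent went in.

But this wool was cut with scissors before it ever entered a tube. Nothing has battered the plastic. Another tube would be just like the present one, and I would drop fibers on the way, so I will follow the sheet.

Each tube gets 1 mL of methanol and an hour of sonication on ice. I will spin them, draw off equal volumes, dry those under vacuum and take each up in 100 µL of 1:1 acetonitrile and water. The blanks get the same handling to reveal ordinary background. I will keep features that reach at least three times the blank and divide by the wool masses already recorded.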